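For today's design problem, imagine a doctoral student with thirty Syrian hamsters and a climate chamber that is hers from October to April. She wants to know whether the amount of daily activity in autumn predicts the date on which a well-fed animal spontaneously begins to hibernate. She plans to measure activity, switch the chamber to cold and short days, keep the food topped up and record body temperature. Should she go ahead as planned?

The date of spontaneous onset is her outcome, and that settles the design. The weeks that each animal takes are the very data she wants.

You will meet projects in which those weeks are an obstacle. Syrian hamsters given only cold and short days take about three months to hibernate, which is awkward if you simply need torpid animals by a deadline. For that job, you would pilot three weeks of cold and short days followed by stepped food restriction, a schedule that can bring almost all of them in about a month after cooling begins. Food shortage is probably the trigger, though that isn't established.

Now ask what such a schedule would do for our student. Whichever part of it matters, she would be measuring the response to an imposed regime in underfed animals. Her question concerns when a well-fed animal starts by itself. She also has the chamber for long enough to find out.

So let's go through her procedure. First, she records autumn activity in the same way for every hamster, along with sex and weight. Second, she implants temperature loggers, allows recovery and writes down what will count as entry. Third, she sets rules for warming an animal that fails to arouse, because that can be fatal. Fourth, she starts cold and short days for all animals on the same date, with the same food freely available. Fifth, she monitors continuously, expecting a wait of roughly three months, and records first entry separately from later cycles of torpor and rewarming. Finally, she relates activity to time of onset. Any animal that has not started by April stays in the analysis as not yet having entered.

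If the chamber is still quiet in November, she has no reason to change anything. She should keep feeding normally and run the study as planned.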